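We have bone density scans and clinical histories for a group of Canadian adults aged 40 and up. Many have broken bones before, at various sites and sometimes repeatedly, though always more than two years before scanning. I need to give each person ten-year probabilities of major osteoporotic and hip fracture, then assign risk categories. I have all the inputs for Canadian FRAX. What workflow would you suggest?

The step that matters most comes after the calculator. Its prior fracture question discards site and number, leaving some people's risk too low even when density is included.

1. Record how many distinct, clinically diagnosed low-trauma fractures each person has had, and whether any was vertebral. Skip those of the skull, neck, hands, ankles and feet.
2. Run Canadian FRAX with femoral neck density, answering yes for anyone with at least one.
3. Multiply major osteoporotic probability by 1.3 if there was a clinical vertebral fracture, a count of two or more, or both.
4. Multiply hip probability by 1.7 only if the count is two or more.
5. Leave the rest untouched, even people whose sole fracture was at the hip.
6. Assign categories from the resulting values, usually at 20% for major fracture and 3% for hip fracture.

Save the raw probabilities and see whose category depends on the adjustment. The supporting evidence comes mainly from women and lacks outside confirmation. Don't assume it extends to other countries' models or scores calculated without density.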